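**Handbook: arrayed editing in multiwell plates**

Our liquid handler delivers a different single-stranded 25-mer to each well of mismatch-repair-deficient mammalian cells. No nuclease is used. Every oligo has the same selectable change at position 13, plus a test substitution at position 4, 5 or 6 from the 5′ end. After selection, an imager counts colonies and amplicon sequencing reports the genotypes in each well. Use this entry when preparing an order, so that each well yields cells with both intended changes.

1. **Make position 13 a locked nucleic acid and keep the test base as DNA.** The test base will be protected through the backbone.
2. **For a substitution at k, specify phosphorothioates at the three linkages from k to k+3.** For position 4, these are 4–5, 5–6 and 6–7. An endonuclease apparently cuts the annealed 5′ arm, and any cut between the changes discards the outer one. Adjacent protection can raise retention from around 10% to around 90%.
3. **Move the block with each substitution, leaving other linkages as phosphodiesters.** One fixed pattern will not suit the whole plate. A block set too far inward leaves exposed bonds and can lose about half, while a terminal block gives no rescue.
4. **Include an unprotected partner for each position in the pilot.** Only position 5 at one locus has direct support.
5. **Rank designs by colonies per cell multiplied by the double-edit fraction.** Imager counts alone mislead, since trimmed oligos still confer resistance.
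6. **Seed generously and keep to repair-deficient lines.** A 5′ mismatch lowers yield, and active repair usually removes both changes.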